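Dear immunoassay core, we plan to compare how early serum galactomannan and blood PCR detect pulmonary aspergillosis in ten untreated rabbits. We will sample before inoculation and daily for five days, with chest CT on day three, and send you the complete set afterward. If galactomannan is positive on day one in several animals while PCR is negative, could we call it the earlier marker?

Only in animals that began negative, and you would learn which those were after using all ten. Time to detection has no meaning for a subject already above threshold, and discovering that afterward costs a replicate.

Some rabbits are strongly and persistently galactomannan-positive without infection, for unknown reasons. In drug studies they imitate treatment failure. In yours they would imitate early detection, unfairly favoring galactomannan. Removing them could leave too few for a comparison.

Please send us baseline sera first, while you can still substitute animals. We will assay them during acclimatization against an agreed cutoff, starting from 0.5. Send fresh serum from any positives, and replace those that stay high. Bleed again within a day before inoculation, and wait for our report before enrolling. The daily samples can then come as one coded shipment.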